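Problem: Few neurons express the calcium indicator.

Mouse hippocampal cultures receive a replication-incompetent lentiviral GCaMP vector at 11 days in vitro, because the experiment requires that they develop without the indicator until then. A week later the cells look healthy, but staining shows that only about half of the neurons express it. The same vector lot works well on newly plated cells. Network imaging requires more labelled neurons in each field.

The telling detail is that the vector works at plating but less well on day 11. In between, neurons surround themselves with a hyaluronan-rich matrix whose pores can be smaller than a lentiviral particle. This appears to shield cells that could otherwise be transduced. Extra vector leaves that barrier standing, and Polybrene is toxic to neurons.

**Remedy: Add hyaluronidase together with the vector.**

1. On the day of use, dissolve bovine testicular hyaluronidase in complete medium at 90 U/mL and warm it. Divide the units required by the lot's activity in U/mg to find the milligrams to weigh.
2. For a final volume of 600 µL, leave 400 µL of conditioned medium, less the vector volume, in the well.
3. Add 200 µL of enzyme stock, then the vector, and rock gently. This gives 30 U/mL. There is no need to preincubate or wash.
4. Leave both in place for at least 48 hours, then return to changing one-third of the medium twice weekly.
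5. Seven days after addition, count the fraction of NeuN-positive cells expressing the indicator. Counting all nuclei would include glia.

Support for this remedy comes from a small amount of work in rat cortical cultures, so try 0, 10 and 30 U/mL in sister mouse wells. Extra death is not expected at these doses, but check with propidium iodide and Hoechst after three and seven days. Do not raise the dose if coverage disappoints, since 100 U/mL can injure young cultures and 300 U/mL kills most cells.

Hyaluronan also influences synapses, so compare calcium activity with and without enzyme. Lower the dose or drop it if activity changes, and give every experimental group the same treatment. Do not use this remedy when the experiment depends on intact perineuronal nets.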